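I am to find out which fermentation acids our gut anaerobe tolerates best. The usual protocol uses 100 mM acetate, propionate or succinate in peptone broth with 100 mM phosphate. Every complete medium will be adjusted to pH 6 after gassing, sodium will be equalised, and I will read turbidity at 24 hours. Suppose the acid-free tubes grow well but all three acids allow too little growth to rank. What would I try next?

Most people would suspect that adding acid had simply lowered the starting pH, but adjusting each finished medium excludes that.

What bothers me is the large dose of a supporting ingredient that is common to all tubes. When something is that plentiful, its small side effects can change how a system responds to everything else. Mass spectrometrists meet this with a disordered protein held compact by opposite charges: their buffer screens the attraction, so the shape they measure is partly the buffer's doing.

For me that ingredient is phosphate, with extra salt on top. The mechanism needn't be the same, although ionic strength is a candidate here too. I could be exaggerating inhibition and about to label a tolerant strain sensitive.

Healthy acid-free tubes wouldn't reassure me, because a buffer that does no harm alone can deepen an acid's inhibition or even reverse a benefit. So before lowering the acid doses, I'll cross all three acids and the control with 0, 10, 50 and 100 mM phosphate, using three independent cultures. I'll replace the sodium top-up with separate salt controls matched for ionic strength, since succinate adds about 0.25 M and the others 0.10 M. If buffer contributes, growth relative to each level's own control should improve as phosphate falls. I'll report each level with its final pH, since drift could also explain a difference.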